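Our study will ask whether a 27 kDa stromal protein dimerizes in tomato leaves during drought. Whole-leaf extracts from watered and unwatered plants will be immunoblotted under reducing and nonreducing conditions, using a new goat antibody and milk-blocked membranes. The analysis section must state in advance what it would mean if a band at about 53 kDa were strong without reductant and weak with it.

The usual analysis would call this a disulfide dimer, but that overlooks the abundant Rubisco large subunit (RbcL) at about the same position. On Arabidopsis activase blots, using gelatin-blocked PVDF and fluorescence, omitting reductant strengthens signal there, probably through nonspecific binding. Whether our tomato assay behaves similarly must be checked.

We will first split a reductant-free extract, supplement one part with 2-mercaptoethanol to 2.1 M and the other with an equal volume of water, and run them with vacant lanes between. If the band overlaps RbcL on a total-protein stain, we will provisionally record it as background.

A duplicate blot will receive an unrelated goat primary and the same secondary. The same reductant-sensitive band would support background, while a blank would leave it unassigned.

The deciding sample will be unreduced extract from a drought-treated target knockout, loaded for equal RbcL. Undiminished signal will be classed as off-target, weaker signal as possibly mixed, and complete loss as target-dependent.

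We will report a disulfide-linked form only after complete loss and independent identification of our protein in the band.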